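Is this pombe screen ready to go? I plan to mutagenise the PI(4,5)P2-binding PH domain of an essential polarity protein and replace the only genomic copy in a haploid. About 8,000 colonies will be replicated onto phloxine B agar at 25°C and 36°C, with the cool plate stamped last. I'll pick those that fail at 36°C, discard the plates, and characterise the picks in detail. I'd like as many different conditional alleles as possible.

Best answer: People will warn you that poor velvet transfer mimics sensitivity, but growth on your last-stamped cool plate controls for that. Look instead at the irreversible decision you're making from one extreme condition. It assumes that whatever fails under mild stress also fails under more. Yet a stronger challenge draws a stronger response from the cell, and if that response supplies what a mutant lacks, the mutant can slip through.

Many of your variants may hold their lipid poorly. If fission yeast has more of that lipid at 36°C, some could grow there despite failing a little lower. You would undercount conditional alleles, and your careful follow-up would give no hint of it, because those colonies would never reach it.

Budding yeast shows that heat sensitivity can reverse. Mutations near the predicted lipid pocket of its Boi1 protein can block growth at 35°C and permit it at 37°C, with heat-induced PI(4,5)P2 as the suggested explanation. That doesn't establish the same behaviour in pombe, or tell you where a dip would lie, but it justifies one more replica.

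Before you start, add a primary plate at about 34°C, and keep 36°C too. Pick everything that grows at 25°C and fails on either. Then spot the candidates alongside wild type at 25, 30, 34 and 36°C, with a thermometer in each incubator. Confirm any reversal, and work with each allele wherever its growth is poorest.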